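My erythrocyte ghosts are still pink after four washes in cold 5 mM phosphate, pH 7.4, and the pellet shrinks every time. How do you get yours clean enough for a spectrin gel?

Raise the pH to 8.0 first. Haemoglobin clings to the membrane more at pH 7.4, so extra washes mostly cost you ghosts. Use ice-cold 5 mM sodium phosphate, pH 8.0, with 0.5 to 1 mM EDTA and about 0.2 mM freshly added PMSF.

Wash the red cells three times in isotonic saline, removing the buffy coat thoroughly because leukocyte proteases degrade spectrin. Mix one volume of packed cells rapidly into 30 to 40 volumes of lysis buffer, leave for ten minutes on ice, and spin at about 20,000 g for 15 minutes at 4°C with gentle braking. Three or four washes at the same volume should give white or cream ghosts.

If they stay pink, the next suspect is resealing, which traps haemoglobin and is encouraged by warmth or salt carryover. Pack the cells well before lysis, keep everything cold, and leave out magnesium and calcium. To distinguish the two causes, wash half of your current pellet at pH 8.0, and freeze and thaw the other half before the same wash. If only the thawed half clears, the haemoglobin was trapped.

The shrinking pellet is probably loose ghosts leaving with the supernatant, especially if you spin well below that speed. Aspirate rather than pour, and leave a little liquid behind. Look also for a small, dense button underneath the fluffy ghosts. It is rich in proteases, so roll the ghosts off it and discard it. Finish the same day, as warmth or long periods in low salt release spectrin and fragment the membranes.

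Faintly pink ghosts are usually fine for a spectrin gel, since globin runs at about 16 kDa, far below the spectrin doublet. Add reducing SDS sample buffer and heat promptly, then load 5 to 10 µg on a 6 to 7.5% gel for Coomassie staining. Compare spectrin with band 3, because residual haemoglobin inflates total protein readings, and freeze spare aliquots at -80°C.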